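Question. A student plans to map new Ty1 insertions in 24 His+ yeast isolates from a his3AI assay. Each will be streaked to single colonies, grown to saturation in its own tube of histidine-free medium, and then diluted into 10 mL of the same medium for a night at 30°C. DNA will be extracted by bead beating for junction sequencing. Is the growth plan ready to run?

Model answer. Altered cells are being propagated before they are examined, which can favour any that escape the alteration's cost. In Candida, for example, recovered deletion clones can all carry an additional chromosomal change, possibly because it lets them survive. In Ty1 mobility assays, regrowth lowers the His+ fraction, probably because unmarked cells multiply faster, so those assays need exponential harvests and direct plating.

Such displacement requires unmarked competitors that can divide. Here each tube holds a purified His+ clone, and the medium lacks histidine, so even a cell that lost its marker could not take over. The isolates cannot compete with each other either, since they are grown separately.

The plan is ready. The student should grow the cultures as described, extract the DNA and sequence the junctions.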